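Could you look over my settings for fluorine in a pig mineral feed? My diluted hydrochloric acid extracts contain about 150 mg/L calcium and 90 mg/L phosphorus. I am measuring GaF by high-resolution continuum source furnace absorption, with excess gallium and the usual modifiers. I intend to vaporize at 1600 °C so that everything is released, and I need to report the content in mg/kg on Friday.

Plan on about 1300 °C, which already forms GaF efficiently. Going to 1600 °C lets calcium take away perhaps a fifth of your signal, probably as CaF, and enlarges the false absorption from phosphate. Standards in water compensate for neither.

Record the response of an extract and a standard between 1000 and 1600 °C, then work just above the temperature where it peaks. Because that loss estimate has little testing behind it, check 0.1 mg/L fluoride with and without your calcium and phosphorus levels. Dilute further if phosphate still raises the reading.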